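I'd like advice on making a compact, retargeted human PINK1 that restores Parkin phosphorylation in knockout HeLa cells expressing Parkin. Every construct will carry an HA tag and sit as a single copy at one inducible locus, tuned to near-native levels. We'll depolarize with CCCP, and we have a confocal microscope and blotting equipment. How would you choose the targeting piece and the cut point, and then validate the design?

Most people would first fear overexpression artefacts, but your near-native levels take care of that.

I would think harder about what counts as success when delivery is only the first stage. An early sign can look equally good in designs that finish the job and designs that stall. Pancreatic organoids steered toward enzyme production lose their duct markers even when the inducing drugs stay in too long and, for reasons unknown, blunt the enzyme genes.

Mitochondrial HA could be equally undiscriminating, and lead you to approve a failed rescue. PINK1 held on the outer membrane by an OPA3 anchor can build up well while phospho-ubiquitin and phospho-Parkin remain undetectable, even with CCCP. The likely explanation is that activation requires the TOM import complex. Some groups do see Parkin recruitment with anchors, so verify the behaviour in your line.

Use an HSP60 presequence, which engages TOM, joined to residues 111–581. Trim no further: residues 111–135 form a predicted helix that rests against the C-terminal extension, and slightly shorter fusions express normally but fail to activate. Include wild type, kinase-inactive D384A and any anchored candidate. After three hours of vehicle or 10 µM CCCP, confirm OPA1 cleavage, blot total PINK1 separately, and accept a design on Ser65 phosphorylation of ubiquitin and Parkin.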